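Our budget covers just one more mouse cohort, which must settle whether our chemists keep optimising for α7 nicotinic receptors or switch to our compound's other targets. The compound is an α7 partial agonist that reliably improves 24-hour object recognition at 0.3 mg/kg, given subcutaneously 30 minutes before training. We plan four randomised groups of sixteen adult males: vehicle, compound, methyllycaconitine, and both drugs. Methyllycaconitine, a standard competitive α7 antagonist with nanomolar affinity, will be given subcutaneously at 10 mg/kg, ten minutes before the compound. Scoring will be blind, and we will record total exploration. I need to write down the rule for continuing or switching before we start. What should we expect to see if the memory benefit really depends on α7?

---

If the benefit depends on activating α7, it should disappear when those receptors are blocked in the brain during training. Methyllycaconitine's nanomolar affinity, though, describes receptors it can reach freely. It is a bulky alkaloid of nearly 700 daltons that enters the brain poorly, although laboratories differ in whether they obtain central blockade with it. Your dose is roughly 12 to 15 micromoles per kilogram, which sounds ample, but if plasma levels were around one micromolar and brain levels a few percent of that, you would have only tens of nanomolar before allowing for tissue binding and forty minutes of clearance. It must then compete with your compound, which may need only a small fraction of receptors to improve memory. The benefit could therefore survive even if it depends entirely on α7, sending your chemists away from the right target.

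The opposite error would arise if the antagonist simply made mice sluggish through peripheral nicotinic effects, but your exploration records should expose that. It might also impair memory independently, which the antagonist-only group will show provided vehicle mice retain some preference. Sixteen per group gives about 80% power for a difference of one standard deviation, reasonable for complete reversal of a strong effect, though weak for partial reversal. None of these groups, however, tells you whether central blockade happened.

I would therefore expect reversal only with demonstrated blockade, and I consider inadequate blockade a substantial risk, though not a certainty. First use a few of your mice to measure brain α7 occupancy at your dose and training time. If it is not nearly complete, substitute a brain-penetrant α7 blocker, such as the silent agonist NS6740, verified the same way. Then write the rule as follows. Continue if the combination performs clearly worse than compound alone, beyond any effect of the blocker itself and with exploration intact. Switch only if the benefit clearly persists despite confirmed blockade. Any other result does not justify abandoning α7.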